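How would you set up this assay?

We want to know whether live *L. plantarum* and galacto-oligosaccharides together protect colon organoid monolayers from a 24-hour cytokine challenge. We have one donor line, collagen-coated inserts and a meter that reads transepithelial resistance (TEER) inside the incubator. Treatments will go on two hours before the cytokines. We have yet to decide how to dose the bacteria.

**Reply**

Cooling often spoils TEER readings, but yours are taken in the incubator.

What needs thought is that you are supplying an organism, its food and time to multiply. If the organism starts plentiful, it may reach capacity regardless of the food, concealing what the food contributes.

That possibly helps explain why *L. rhamnosus* and milk oligosaccharides stop protecting toxin-treated T84 cells above 10⁷ cfu/mL. Your system could differ, but I suspect a conventional heavy inoculum could make you abandon a useful pair.

Use 10⁵ cfu/mL as a first guess, and test every tenfold step from 10³ to 10⁸ with cytokines present, both with and without sugars. Add a sugar-only arm. Look for the greatest excess of combined over summed separate protection, extending the range if it falls at an edge. Record pH and unchallenged TEER, but select on neither: in the T84 assay, protective cultures reach about pH 5, and overdoses look harmless until the challenge.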